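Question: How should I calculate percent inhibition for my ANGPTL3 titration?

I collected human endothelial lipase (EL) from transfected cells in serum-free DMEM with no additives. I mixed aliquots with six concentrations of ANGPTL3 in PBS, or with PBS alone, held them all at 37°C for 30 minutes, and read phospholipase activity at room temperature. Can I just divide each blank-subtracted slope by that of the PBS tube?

Best answer: Yes. Calculate percent inhibition as 100 × (1 − ANGPTL3 slope / PBS slope).

That comparison can mislead when treated tubes contain heparin and the control does not. At 1 U/ml and 37°C, heparin can make soluble EL decay faster, which looks like inhibition, even while it blocks ANGPTL3. Such tubes need their own heparin baseline. You harvested in plain DMEM and added protein in PBS, so none of your tubes contains heparin. Your PBS control spent the same half hour warm and already accounts for spontaneous loss. Go ahead and fit the titration.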